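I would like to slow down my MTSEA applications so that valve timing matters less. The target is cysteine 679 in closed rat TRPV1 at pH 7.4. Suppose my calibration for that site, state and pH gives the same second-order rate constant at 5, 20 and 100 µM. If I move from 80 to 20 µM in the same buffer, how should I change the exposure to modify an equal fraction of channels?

Most people would multiply the exposure by four, and for your experiment that is correct.

Such scaling goes wrong when rate stops following concentration. With 2 mM MTSEA at this cysteine in closed channels, for instance, raising the pH enough to deplete the charged form tenfold or more gives only about twofold slowing, most plausibly because the reaction is close to its top speed. That is why a dilution at constant pH normally comes before any prediction.

The calibration you describe already supplies that check. An unchanged second-order constant from 5 to 100 µM means that rate is proportional to concentration across a range containing both your doses. You are also keeping the site, state and pH the same, so there is no call for another dilution series or an extra fitting parameter.

Calculate the modified fraction as 1 − exp(−kCt), where k is your rate constant, C is concentration and t is cumulative exposure. Equal values of Ct give equal modification. Make up fresh 20 µM reagent and apply it for four times as long.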